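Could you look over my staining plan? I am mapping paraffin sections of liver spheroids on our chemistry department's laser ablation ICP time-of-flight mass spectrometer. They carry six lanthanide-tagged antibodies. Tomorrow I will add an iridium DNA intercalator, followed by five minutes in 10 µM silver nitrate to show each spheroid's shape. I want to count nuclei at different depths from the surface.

Leave out the silver. Even at 10 µM, it can form flakes with the iridium stain, and your spectrometer would record these as iridium spots that could be counted as nuclei. Ignoring silver during analysis would not remove them.

After the intercalator, wash for five minutes in Tris-buffered saline, dip in doubly distilled water and dry overnight. Get each spheroid's shape from your cytoplasmic and membrane antibodies instead. Rescale each channel so its 0.5th and 99.5th percentiles become zero and one, clip to that range, and average. Measure depth from this composite's edge.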